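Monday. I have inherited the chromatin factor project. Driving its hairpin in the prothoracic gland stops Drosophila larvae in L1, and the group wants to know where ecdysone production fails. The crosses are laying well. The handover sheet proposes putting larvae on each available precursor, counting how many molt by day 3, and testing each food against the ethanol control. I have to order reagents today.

What would a molt tell me? The hairpin leaves residual activity, so loading the gland with an early sterol might get most animals to L2 even if every enzyme is low. I would then blame cholesterol supply by mistake.

I need the furthest stage reached, so I will stage and size everything on day 5 at 25°C. Knockdowns and controls will get ethanol, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol, ecdysone or 20-hydroxyecdysone. My score will be (precursor − ethanol)/(ecdysone − ethanol), all as L3 fractions. It is useless unless ecdysone gives plenty of L3.

If cholesterol scores about one and those animals finish developing like a cholesterol-fed npc1a knockdown, I will suspect uptake or trafficking. A leap between adjacent compounds, beyond replicate noise, would bracket the last bottleneck. A ramp would suggest shared regulation, plausible for a chromatin factor.

Unequal uptake could also make a ramp. I will order temperature-sensitive Gal80 flies too, so I can delay knockdown until L2 and measure enzyme transcripts in L3 ring glands.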